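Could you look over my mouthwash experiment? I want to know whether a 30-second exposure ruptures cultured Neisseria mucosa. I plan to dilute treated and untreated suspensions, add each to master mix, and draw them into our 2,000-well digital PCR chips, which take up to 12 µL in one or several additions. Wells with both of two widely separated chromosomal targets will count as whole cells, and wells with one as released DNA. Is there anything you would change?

Your cells would sit in master mix before they reach the wells. PCR reagents lyse the related N. gonorrhoeae, presumably through their alkalinity, and N. mucosa may be vulnerable too. Rupture in the tube could then inflate your background or pass for mouthwash damage. Quick pipetting would only shorten the exposure.

I would borrow the order that works for gonococci. Dilute the untreated suspension in fresh medium to about 100 CFU/µL, and dilute the treated one by the same factor. Load 2.5 µL alone. Follow with 8 µL of mix containing 5 µL of 2x master mix, primers, probes, BSA, Tween-20 and extra polymerase. Seal with oil at once, and start cycling with 10 minutes at 95°C. Run supernatant (1,000 × g, 15 minutes) to see how free DNA scores.

A fast premix may turn out to serve equally well, so try both orders on replicate, equal portions of one culture, with and without mouthwash. Fewer double positives or more single positives after premixing would show that it distorts your readout. For the mouthwash comparison itself, load cells, then mix, then oil.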